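The dye PKH26 is given through the nose to identify a mouse's resident lung macrophages. During allergen challenge, dendritic cells can pick it up for a while, possibly by swallowing marked cells. Checks at the start and finish miss this, as they would any episode that resolves between observations.

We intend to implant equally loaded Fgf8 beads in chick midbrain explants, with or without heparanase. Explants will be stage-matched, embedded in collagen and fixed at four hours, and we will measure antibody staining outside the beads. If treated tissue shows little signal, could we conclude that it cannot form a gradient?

This schedule also has a blind interval in which a signal could come and go. Fgf8 in treated tissue, like dye in dendritic cells, might be present only midway, and we would confuse a lost gradient with one that never formed.

Here the source needs watching too, since beads loaded alike need not stay alike. In heparanase-treated mouse forebrain, their signal drops by about half within four hours as an initially elevated gradient disappears. Suspect this in chick, and check before drawing conclusions.

1. Add one- and two-hour fixations for both groups.
2. Quantify a thin strip just inside each bead's edge, with identical unsaturated settings and blank-bead subtraction.
3. Report any bead depletion, and ascribe a weaker gradient to the tissue only at times when the sources match.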